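An attachment that holds at rest may fail under a pull or a current.

In medicated patches, silicone adhesive that is cured separately and laminated onto acrylic can stay behind when the patch is peeled away. It probably releases from acrylic much as it does from skin.

Similarly, an aphid grips a leaf well enough to feed, but liquid nitrogen poured over it tends to knock it off. Microscopists who want its mouthparts frozen in place therefore pour onto the leaf's other face.

**Exercise**

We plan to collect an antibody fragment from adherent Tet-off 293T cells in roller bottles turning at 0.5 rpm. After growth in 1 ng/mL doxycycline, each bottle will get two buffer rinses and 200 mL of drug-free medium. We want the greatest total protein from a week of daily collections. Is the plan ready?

**Solution**

A weakly anchored layer is about to meet repeated currents. The cells, like the silicone, have a modest grip, and the buffer strikes them as the nitrogen strikes the aphid. Lost cells would reduce every later collection, mimicking poor expression.

In stacked vessels, rinsing Tet-off 293T producers tends to give smaller, less repeatable totals, probably for this reason, and medium changes alone induce them. Bottles and a different product need a check.

Before committing, run three bottles as written and three with no rinse. Drain the latter gently and add warm, drug-free medium slowly, away from the cells. Refeed all six daily, count shed cells, and total the protein. Adopt the unrinsed method if it matches or beats the other.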